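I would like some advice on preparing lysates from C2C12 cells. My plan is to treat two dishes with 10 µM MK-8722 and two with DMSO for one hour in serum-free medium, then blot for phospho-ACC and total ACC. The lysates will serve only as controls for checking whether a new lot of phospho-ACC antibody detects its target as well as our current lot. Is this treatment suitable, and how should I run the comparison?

Yes, go ahead with 10 µM. An hour at that dose in serum-free medium does reduce respiration and mitochondrial ATP production in C2C12 cells, which matters when someone wants to attribute a response to direct AMPK activation. Your lysates, however, are only for checking an antibody. You need plenty of phosphorylated ACC, and the antibody sees the same modification whichever route switched AMPK on. You therefore need neither a dose series nor a respiration measurement.

1. Grow the four dishes to similar density, rinse them, and add serum-free medium.
2. Add 10 µM MK-8722 to two dishes and the same final concentration of DMSO to the others. Incubate for one hour.
3. Rinse quickly with ice-cold PBS and lyse at once in buffer containing protease and phosphatase inhibitors. Slow harvesting can activate AMPK in the vehicle dishes and reduce your contrast.
4. Clear the lysates, measure their protein, and bring them to equal concentrations in sample buffer. Freeze any surplus in single-use aliquots labelled as antibody controls.
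5. Load two identical sets of lanes on a low-percentage or gradient gel. ACC is a large protein, so allow enough time for transfer.
6. Divide and block the membrane. Probe one set with each antibody lot, using the same dilution, incubation time and secondary antibody, and image both halves together without saturating the bands.
7. Probe for total ACC after stripping, or on a parallel blot, to confirm that the samples contain comparable amounts.

Look for a band of the right size that is stronger in the treated lanes. If neither lot shows it, check the transfer and lysates and repeat the blot. If only the current lot shows it clearly, adjust the new lot's dilution or request a replacement. If both show it with similar strength and background, put the new lot into routine use.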